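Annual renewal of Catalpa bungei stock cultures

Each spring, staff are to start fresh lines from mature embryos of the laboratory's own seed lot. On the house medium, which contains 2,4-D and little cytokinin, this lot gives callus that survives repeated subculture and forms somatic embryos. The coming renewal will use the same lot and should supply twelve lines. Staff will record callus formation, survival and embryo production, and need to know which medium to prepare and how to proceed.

1. Prepare the house 2,4-D medium without changing it. In some mature C. bungei material, notably half-sib family 12–13, this type of medium gives only brown callus that dies on prolonged subculture, and the remedy is benzyladenine with a little naphthaleneacetic acid. Our lot's callus survives and makes embryos, so that failure is absent and there is no reason to switch.

2. Match the seed packet to the lot number in the culture records. Seed sources can respond differently, and the choice of medium rests on this lot's performance.

3. Work out how many embryos to plate. Divide twelve by the lot's usual fraction of embryos that yield an embryogenic line, then add a margin for contamination. Our own records are the best guide to this material.

4. Surface-sterilize the seed and excise the embryos aseptically, discarding any that are crushed. Spread them over several plates so that a single contaminated dish causes little loss.

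5. Give every embryo an identifier and keep its callus separate. Each seed is a different genotype, so pooling tissue would mix the lines.

6. Incubate at the usual temperature and lighting, and subculture at the established interval. These conditions are part of the procedure that already works.

7. At each transfer, record how many explants have callus, its color and texture, and whether it is still growing. Carry forward healthy tissue that resembles our productive stocks. A total callus count alone does not show how many lines will be usable.

8. Move a portion of each candidate line to the usual embryo development medium and record whether embryos form. This confirms that the individual line is worth maintaining.

9. Retain the old stocks until their replacements have produced embryos, so that the supply is never interrupted. Then register twelve productive lines and continue maintaining them on the house medium.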